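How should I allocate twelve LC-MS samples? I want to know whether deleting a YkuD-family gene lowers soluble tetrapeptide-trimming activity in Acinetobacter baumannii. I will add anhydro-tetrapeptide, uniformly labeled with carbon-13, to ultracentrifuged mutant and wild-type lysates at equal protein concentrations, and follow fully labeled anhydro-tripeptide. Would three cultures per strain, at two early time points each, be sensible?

Before counting samples, ask whether the product could come from anywhere but the reaction being tested. If it can, a change in supply passes for a change in activity. Native anhydromuropeptides have this problem because they inherit their stems from the wall, so losing a periplasmic L,D-transpeptidase can resemble losing a cytoplasmic carboxypeptidase.

That requires wall-derived tripeptide to contribute to the signal, and yours excludes it. The cells built their walls from ordinary carbon, so fully labeled tripeptide can only come from the substrate that you add.

Your allocation is sensible, and no samples need to go to wall analysis. Calculate labeled product formed per minute per milligram of protein for each lysate, then compare strains with the three cultures as your independent replicates.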